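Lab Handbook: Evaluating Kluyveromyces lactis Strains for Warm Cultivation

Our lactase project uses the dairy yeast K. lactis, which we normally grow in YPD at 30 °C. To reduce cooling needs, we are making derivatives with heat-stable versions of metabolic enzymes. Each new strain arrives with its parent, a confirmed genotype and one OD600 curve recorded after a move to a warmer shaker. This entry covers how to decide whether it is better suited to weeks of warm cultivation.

Base the verdict on about a week of daily transfers. A better strain can match its parent for the first day or two, possibly because both still use components made at 30 °C. The evidence is limited and comes from S. cerevisiae, so establish the timing in K. lactis yourself.

1. Find a temperature that impairs the parent without stopping it, and hold it within 0.5 °C. Harsher heat may cause more failures than one change can repair.
2. Grow five colonies per strain separately in YPD at 30 °C. Never pool them, because these lineages are your replicates.
3. Start each at OD600 0.1 in 20 mL of YPD, shaking at 200 rpm at the test temperature. Equal starts make the endpoints comparable.
4. Read OD600 every 24 hours and dilute back to 0.1, using 2 / measured OD600 mL of culture made up to 20 mL with fresh medium. Each doubling roughly halves inherited material, whereas leaving a saturated flask longer achieves little.
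5. Schedule seven passages, however alike the strains look early on. This matters most, since stopping early can discard a good strain.
6. Plot every reading, and add passages while either strain trends up or down. A p value cannot tell you whether growth has settled.
7. Take one mean per lineage over a preselected stable window, such as the final three passages, and apply a two-sided Welch's t-test. Counting each day separately would overstate your replication.
8. Check that the lead holds across days and lineages. An isolated leap may be a spontaneous mutation, so retest with independent transformants.
9. Keep a matching series at 30 °C to distinguish heat tolerance from generally better growth.
10. Record a full curve in a late passage if you need growth rate, because endpoints also reflect lag and yield.

Do not use this procedure for acute heat-shock survival or when only the first warm batch matters.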